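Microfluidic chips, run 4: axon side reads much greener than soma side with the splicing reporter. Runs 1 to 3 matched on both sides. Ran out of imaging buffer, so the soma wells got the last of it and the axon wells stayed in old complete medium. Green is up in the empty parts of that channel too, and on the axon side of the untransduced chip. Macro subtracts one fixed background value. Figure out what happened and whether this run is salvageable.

The extra green is almost certainly background from the old complete medium, whose riboflavin and serum components fluoresce in that channel. It appears in empty areas and on the untransduced chip, so it isn't coming from the reporter. Your fixed subtraction left the excess in, and dim axons are especially sensitive to that.

The run is probably salvageable from the raw images:

- Measure background separately for each image and color, using cell-free areas beside the axons within the same channel. Avoid PDMS walls and microgroove entrances, where the media may mix.
- Subtract those values before calculating ratios, and check that the masks haven't expanded into the brighter background.
- Confirm that untransduced axons now read near zero, then reprocess runs 1 to 3 identically. Their ratios should barely move, and the two sides of run 4 should agree.

If green is saturated or the axons barely clear the noise, keep the soma data and repeat the axon measurement. Do the same if a gap remains, since the different media prevent you from interpreting it biologically.

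If the cultures are still alive, wash both sides two or three times with fresh, warm imaging buffer and reimage, which both confirms the cause and gives you cleaner data. Keep local background subtraction in the macro from now on.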